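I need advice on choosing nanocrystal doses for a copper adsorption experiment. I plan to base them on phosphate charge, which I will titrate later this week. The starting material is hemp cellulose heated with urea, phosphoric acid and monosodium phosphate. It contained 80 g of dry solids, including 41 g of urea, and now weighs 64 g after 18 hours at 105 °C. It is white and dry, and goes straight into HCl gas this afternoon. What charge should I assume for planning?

Postpone the hydrolysis, or you may have no usable adsorbent to dose. Your mass ratio is 64/80 = 0.80, whereas a finished cure should approach 1 − 41/80 = 0.49, plus a little for retained ammonia. Roughly 25 g has yet to leave. Despite its clean appearance, such material turns irreversibly black as soon as it meets HCl gas at ambient temperature, apparently because of urea residues.

Give it another one to two days at 105 °C with ventilation. Keep weighing past the end of the linear fall, until the mass is nearly constant at around 40 g. Then blend it and allow about 6% moisture uptake. No safe residue limit is known, so confirm that a small scoop stays pale in HCl, and cure longer if it blackens.

Afterward, hydrolyze for four hours at 1.1 bar, flush, suspend and neutralize to pH 6.5. Exchange ammonium using 1 M HCl, wash below 50 µS/cm and microfluidize.

Provisionally assume about 2 mmol of charge per gram, although hemp may differ from cotton. Set the final doses from your own titration, cross-checked by phosphorus analysis.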